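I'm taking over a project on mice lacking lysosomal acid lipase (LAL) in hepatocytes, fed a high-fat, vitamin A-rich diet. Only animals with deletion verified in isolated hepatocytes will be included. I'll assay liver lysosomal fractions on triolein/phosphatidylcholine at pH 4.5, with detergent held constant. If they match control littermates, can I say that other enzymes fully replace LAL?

Most people would suspect failed deletion, but verifying every animal excludes that. What catches my attention is the sparse reaction mixture. When an interaction draws support from a nearby component, reconstituting just the two principals makes it look unimportant. I remember that some nanobodies, which are tiny antibody fragments, hold on to a receptor and a drug at once, and scarcely stain cells until the drug is supplied.

My mixture leaves out the lysosome's negatively charged lipids. Control fractions would fall short of their real capacity, and I could mistake that lowered benchmark for complete compensation.

LAL is only weakly active on phosphatidylcholine alone, and fractions from this model can show about 100% of control activity. I'll keep that substrate for the other lipases, and measure LAL using 300 µM triolein, 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate. The gap should open, although other liver cells may still contribute LAL. I'll therefore run both emulsions with and without 20 µM Lalistat 2 to inhibit it, and compare the resistant rates in absolute units before claiming any compensation.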